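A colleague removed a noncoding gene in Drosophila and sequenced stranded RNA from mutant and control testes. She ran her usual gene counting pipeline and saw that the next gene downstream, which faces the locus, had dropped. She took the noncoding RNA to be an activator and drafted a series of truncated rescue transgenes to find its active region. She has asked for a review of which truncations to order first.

The order should wait, because every construct assumes that losing the RNA caused the drop. Her deletion may have spared an unannotated promoter while removing its termination signal, sending antisense transcription through the neighbor. Gene totals would conceal this. She should plot uniquely mapped coverage across both flanking genes, by strand and genotype, and follow transcripts that normally end inside the deletion. If one now enters the neighbor, restoring a terminator is the next experiment, since an extension alone does not prove causation. Until then, the RNA's normal role remains unresolved.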